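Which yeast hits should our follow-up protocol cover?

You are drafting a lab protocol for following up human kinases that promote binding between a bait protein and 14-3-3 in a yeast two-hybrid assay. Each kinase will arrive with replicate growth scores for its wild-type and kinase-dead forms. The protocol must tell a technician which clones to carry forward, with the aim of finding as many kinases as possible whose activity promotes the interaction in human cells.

Do not write a rule that rejects clones because the dead form gives growth. PAK5 would fail that rule: its dead mutant supports the estrogen receptor α (ERα) interaction with 14-3-3β in yeast, yet on overexpression in HEK293 cells only active PAK5 raises ERα phosphorylation and pull-down.

Schedule first the hits that need activity in yeast and do not detectably bind 14-3-3. Log reproducible hits with growing dead mutants as undetermined. A workable way to sort them is to express the bait in mammalian cells with active kinase, dead kinase at a matched level, or no added kinase. Immunoprecipitate the bait and divide its phosphoprotein stain signal by its total protein stain. Separately, measure its pull-down from each lysate by immobilized recombinant 14-3-3.

Is this sure to recover more candidates? No. You can rely on yeast growth being insufficient grounds for rejection, but any one retained clone is only worth a try. CDK17 also gives growth when dead, and its active form does not detectably raise ERα phosphorylation in HEK293 cells. Put the rejection step after the mammalian comparison.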